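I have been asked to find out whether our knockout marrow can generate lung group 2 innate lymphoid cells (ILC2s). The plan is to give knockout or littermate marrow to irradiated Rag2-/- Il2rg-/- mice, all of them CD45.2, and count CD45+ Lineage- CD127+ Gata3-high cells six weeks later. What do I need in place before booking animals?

My main need is a group of hosts that get the same irradiation and no marrow. In at least one colony of this strain, untransplanted, non-irradiated lungs hold a few cells that fit my gate but lack ST2 and CD25. With everything CD45.2, I would credit such cells to the graft, and a complete block could pass for a partial one. Labs differ on whether they see them, so I have to look in our mice.

I'll stain about three of these control lungs beside a wild-type lung for viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25, with fluorescence-minus-one controls. I must collect as many events as for recipients, or I could miss a rare population.

If the Gata3-high gate fills in wild type and stays empty in hosts, background is negligible, and I can proceed with the control group retained. If host cells show up, I'll count them and record their ST2 and CD25 staining.

Provided they lack both, I'll score Lineage- CD127+ Gata3-high RORγt- cells only when they carry ST2 and CD25 together, drawing the boundaries against the untransplanted lungs. That is workable for mature lung ILC2s at six weeks, although its accuracy hasn't been established. Cells missing either marker go in an unresolved column, since a mutation can remove a marker from real ILC2s. Some in Mir142-/- lungs lack ST2, for instance.

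I'll need a donor label or genotyping of sorted cells if host cells carry the markers, if recipient counts approach background, or if my answer hangs on that unresolved column. A new colony, tissue or treatment means a fresh background check. Should we add competitive chimeras, I'll include a wild-type CD45.1 plus wild-type CD45.2 group, because engraftment can favour either allele.

Today I'm adding three hosts and one wild-type mouse to the booking.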